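What happens when a negative control does something? The compound CLR01 has a partner, CLR03, which lacks its binding arms. For unknown reasons, that partner harms fibroblasts in serum-free medium at doses where CLR01 does not. Any signal requiring healthy cells then falls in the control wells, making real inhibition look feeble.

Or take IPA-3, a kinase inhibitor tested for its ability to kill leukaemia cells. In some lines its supposedly inactive relative, PIR3.5, kills more cells than the drug does, and nobody knows why. Subtract that death as background, and the drug seems protective. In each case, the reference has moved the way the treatment was expected to go.

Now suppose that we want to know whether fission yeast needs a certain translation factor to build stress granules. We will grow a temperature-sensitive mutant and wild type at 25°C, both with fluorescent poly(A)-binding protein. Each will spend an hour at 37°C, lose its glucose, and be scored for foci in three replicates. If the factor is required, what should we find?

Our warmed wild type corresponds to those inactive compounds, and granule formation corresponds to cell health. If warming alone discourages granules, both strains will score low, and we may call an important factor dispensable. Unlike a troublesome analogue, however, the heat can't just be discarded, because it also switches off the mutant protein. We have to adjust its dose.

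In budding yeast, an hour at 37°C can suppress the granules that follow glucose withdrawal, perhaps by inducing chaperones. There, you use about ten minutes in medium prewarmed to 37°C, or try an hour at 33°C. In fission yeast this is only a suspicion, so first test wild type after 0, 10, 20, 30 and 60 minutes of heat. Choose a hold that keeps the starved-minus-fed score near its unheated value, and confirm that it inactivates the factor. If heating leaves wild-type granules scarce, shorten or cool the hold instead of extending starvation.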